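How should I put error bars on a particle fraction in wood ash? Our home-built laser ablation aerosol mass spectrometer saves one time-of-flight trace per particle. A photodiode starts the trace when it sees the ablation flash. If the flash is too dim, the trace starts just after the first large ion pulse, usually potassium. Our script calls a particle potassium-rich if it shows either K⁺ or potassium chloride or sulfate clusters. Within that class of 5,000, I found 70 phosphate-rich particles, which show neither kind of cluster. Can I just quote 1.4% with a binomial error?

Quoting 1.4% would probably put a tidy error bar around a number that is too low. Traces started by potassium do not contain the K⁺ line at 39 u. Your chloride and sulfate particles qualify anyway through their clusters, but your phosphate particles have no second way into the class. Your denominator thus draws on both kinds of trace, while your numerator draws mainly on one. Keeping only strong traces will not repair that.

Start by marking each trace as flash-started or ion-started. If no flag was saved, look at whether the lightest ions were recorded. Make a table of particle type against start mode.

Next, work out f, the flash-started share of your 5,000. If all 70 phosphate particles are flash-started, the probability of that coincidence is f^70. If there are a few exceptions, sum the binomial tail from your observed count up to 70.

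If the link is strong, make the essential change and use only flash-started traces for both counts. With N potassium-rich particles in that group, k of them phosphate-rich, your estimate is p = k/N and its standard error is √[p(1−p)/N]. Use an exact binomial interval if k ends up small. Should half the class be flash-started, expect the fraction to roughly double.

For a sulfate-to-phosphate ratio, count the flash-started sulfates afresh, since multiplying the old ratio by f is only approximate. Keep 1.4% in the write-up as a conservative low estimate, and say whether your argument holds at that value.

This reasoning comes from sparse evidence on space dust detectors, so test it on your machine. Cut the beginning off flash-started traces, through the potassium lines, and see which types your script still accepts. Look for phosphate peaks among the ion-started rejects as well. Finally, if phosphate particles flash more brightly and trip the photodiode more often than the others, the restricted fraction will be too high.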